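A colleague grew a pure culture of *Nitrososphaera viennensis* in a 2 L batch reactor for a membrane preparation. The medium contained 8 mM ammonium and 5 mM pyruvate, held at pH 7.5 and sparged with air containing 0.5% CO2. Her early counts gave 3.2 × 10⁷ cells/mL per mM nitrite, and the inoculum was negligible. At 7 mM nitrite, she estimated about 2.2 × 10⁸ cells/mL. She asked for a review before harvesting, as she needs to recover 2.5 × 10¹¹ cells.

Go ahead with the harvest, using her estimate. Multiplying 7 mM nitrite by her calibrated yield gives 2.24 × 10⁸ cells/mL, or about 4.5 × 10¹¹ cells in the vessel. She will meet her target if she recovers at least 56% of them.

This conversion becomes unreliable when ammonium has been raised without enough pyruvate to match. Pyruvate is used up removing the peroxide that the cells produce, and once it runs short, division can stop while nitrite continues to accumulate. The working recipe is therefore at least 1 mol of pyruvate per 2 mol of ammonium. Her 8 mM ammonium calls for 4 mM, and she supplied 5 mM, so there is no reason to discount the estimate or add a supplement.

Her calibration also suits the job, because it came from the same batch under the same gas and pH. She can take the usual count at harvest, collect the full 2 L, and proceed with the membrane preparation as planned.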